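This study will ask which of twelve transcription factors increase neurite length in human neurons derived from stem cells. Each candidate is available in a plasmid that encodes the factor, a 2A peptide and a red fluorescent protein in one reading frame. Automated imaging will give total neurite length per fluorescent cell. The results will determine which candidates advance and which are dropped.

Retest every negative candidate in untagged form before dropping it. A linked reporter can hide an active gene: in rat cortical neurons, KLF6-2A-mCherry promotes less growth than untagged KLF6, for unknown reasons. Whether this extends to our factors or to human neurons is not established, and neither bright cells nor a hit from a related factor will settle it.

Each retest will place the linked construct, the untagged factor and an inert EBFP control side by side, with equal total DNA and the same backbone. Linked wells will be scored by their built-in reporter. The others will receive a separate EGFP plasmid at one part to four parts test plasmid, and immunostaining will confirm that marked cells overexpress the factor.

We will compare each construct with the control, and the two constructs directly with each other. Where neither beats the control, we will check expression and assay performance and draw no conclusion about linkage.

Candidates that clearly beat the control in either form will advance. Follow-up work will use the untagged form unless the linked version beats the control and matches it with adequate precision.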